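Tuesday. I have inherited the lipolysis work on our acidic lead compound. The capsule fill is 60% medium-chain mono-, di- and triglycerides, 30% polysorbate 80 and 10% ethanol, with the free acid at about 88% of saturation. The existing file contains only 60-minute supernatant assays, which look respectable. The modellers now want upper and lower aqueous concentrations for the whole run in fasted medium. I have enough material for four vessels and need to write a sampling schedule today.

I will sample just before adding pancreatin for the upper value and about 5 minutes afterwards for the lower one. The fine dispersion should survive a benchtop spin, so nearly all the drug may count as aqueous before digestion. Once lipase starts working, much of it can drop into dense oil and precipitate, then partly return. That means I cannot use the respectable 60-minute values as a floor.

The pattern is known from only one acid and its salts, so my first vessel will be a pilot at the real loading and enzyme activity. I will sample during dispersion and at 2, 5, 10, 15, 30 and 60 minutes, then move the low sample if the minimum falls elsewhere.

Each digest sample gets lipase inhibitor immediately. I will spin everything at 9,800 g and 37 °C for 15 minutes and keep my pipette clear of the oil above the pellet. An uncentrifuged portion will give me the total. The high sample should be near that total and the low sample well below it. Otherwise, I will revisit the timing.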